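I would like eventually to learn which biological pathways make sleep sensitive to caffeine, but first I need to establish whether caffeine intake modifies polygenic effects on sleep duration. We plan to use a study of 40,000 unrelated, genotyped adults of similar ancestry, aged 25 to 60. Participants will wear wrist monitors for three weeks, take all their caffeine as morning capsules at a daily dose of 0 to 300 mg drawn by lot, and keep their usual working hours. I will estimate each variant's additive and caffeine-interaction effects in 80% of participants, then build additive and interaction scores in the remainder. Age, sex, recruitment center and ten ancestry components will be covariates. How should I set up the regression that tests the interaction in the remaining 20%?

The natural starting point is to regress sleep duration on dose, the additive score, the interaction score and the interaction score multiplied by dose. What matters is whether that product could appear significant without any real modification of genetic effects.

Genotype or poor sleep could ordinarily influence caffeine intake, but doses drawn by lot remove that concern. Overfitting is handled by the separate test sample, provided all variant selection and tuning stay in the training set. Relatedness is excluded, and similar ancestry with component adjustment makes stratification a minor concern. Three-week average sleep is also continuous and far from a hard floor, so a scale artifact is unlikely.

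Unequal residual variance is harder to dismiss. People may respond differently to caffeine for nongenetic reasons, such as prior tolerance, which would spread out sleep durations at higher doses. Withdrawal could also add variability near zero. Randomization prevents neither. Because the interaction estimate draws heavily on the extreme doses, excess variance there could make ordinary standard errors too small, even with an independently trained score. This is a risk rather than an established feature of these data, but allowing for it costs little with 0.20 × 40,000 = 8,000 participants.

The recommended model is therefore a linear regression of each participant's mean sleep duration on centered dose, both standardized scores, the interaction score multiplied by dose, and the stated covariates. Keeping the interaction score's main effect prevents the product from absorbing it. Test the product coefficient with a two-sided Wald test using heteroskedasticity-robust standard errors, such as HC3.

A positive coefficient is expected if the trained interaction effects replicate. Confidence in the test's calibration is high, but power is much less certain because individual variants' interaction weights will be noisy, so a null result would not exclude genetic differences in caffeine sensitivity.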